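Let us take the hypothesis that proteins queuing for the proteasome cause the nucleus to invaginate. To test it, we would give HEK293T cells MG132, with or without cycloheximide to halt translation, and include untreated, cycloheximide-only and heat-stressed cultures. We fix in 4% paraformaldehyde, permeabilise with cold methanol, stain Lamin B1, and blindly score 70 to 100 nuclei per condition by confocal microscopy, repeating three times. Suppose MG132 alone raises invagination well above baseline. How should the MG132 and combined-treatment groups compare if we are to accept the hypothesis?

Using cycloheximide to relieve proteasome load relies on much of that load coming from newly made proteins, including defective and short-lived products. That assumption suits rapidly growing, translationally active cells such as HEK293T. MG132 slows disposal while synthesis keeps feeding the queue, and cycloheximide cuts the supply. Older proteins still turn over, so the queue should shrink without vanishing.

MG132 also inhibits calpains and some cathepsins, so it could alter nuclear shape independently of the proteasome. To mislead here, however, that action would have to cause most of the invagination and also depend on translation. A direct off-target effect should generally persist in cycloheximide, making this an unlikely explanation for a rescue at ordinary doses. Epoxomicin would provide a simple confirmation.

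Cycloheximide might itself change nuclear shape, but an effect large enough to distort the comparison should appear in the cycloheximide-only group. It also blocks synthesis of stress-induced proteins, so rescue would support the hypothesis without proving that the queued proteins act directly.

The combined treatment should therefore give clearly fewer invaginated nuclei than MG132 alone, falling towards the cycloheximide-only level. Specifically, the rise from cycloheximide alone to the combination should be much smaller than the rise from untreated to MG132. Cycloheximide should be added before or with MG132, and a polyubiquitin blot can confirm that the backlog fell. Equally high invagination despite a reduced backlog would count against the hypothesis.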